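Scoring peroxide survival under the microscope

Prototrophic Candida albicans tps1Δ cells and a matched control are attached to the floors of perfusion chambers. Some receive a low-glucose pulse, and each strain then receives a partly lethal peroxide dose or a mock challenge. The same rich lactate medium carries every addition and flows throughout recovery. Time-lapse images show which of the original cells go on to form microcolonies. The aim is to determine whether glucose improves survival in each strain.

Survival measurements on this mutant can mislead when cells are diluted or washed in phosphate-buffered saline. The transfer kills some, apparently by hypoosmotic shock, and an untreated control cancels the loss only if stressed cells suffer it equally. Such protocols need a validated diluent, usually 1 M sorbitol, before trehalose can be called dispensable.

Here the cells remain in one base medium from attachment to scoring. There is no transfer into buffer, so no stabilizer or diluent comparison is needed, and the standard calculation applies.

Mark the cells present immediately before the challenge, and find the fraction that later form microcolonies. Divide this by the corresponding fraction in the mock-challenged chamber with the same pretreatment. Then calculate, within each strain and at one dose:

Glucose effect = survival with glucose / survival without glucose.

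Allow enough recovery time for injured cells to resume budding, and estimate uncertainty across independent cultures. A value reliably above one shows protection. A value below one can be read as sensitization under the conditions in the chamber.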